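Whatever is lightly stuck to a surface can come unstuck while you work on it. Take the immune cells that cling inside the fluid cavities of an embryonic mouse brain. No tissue surrounds them, and during preparation and staining they drift off unless you secure them in agarose. You count the remainder accurately and get the wrong density, because the surface has changed since you started.

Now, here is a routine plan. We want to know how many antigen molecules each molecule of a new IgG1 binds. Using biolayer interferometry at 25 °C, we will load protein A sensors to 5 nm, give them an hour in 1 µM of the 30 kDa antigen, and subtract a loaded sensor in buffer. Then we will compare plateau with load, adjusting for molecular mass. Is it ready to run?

Notice that we measure the load before the treatment and assume that it is all there afterwards. Our antibodies are those clinging cells, and the hour in antigen is their staining. You will object that we have a reference. But here is something the analogy cannot tell you: certain antibodies come off protein A more quickly with antigen bound, and the reference has none. Lose an extra tenth of the load and half a nanometre vanishes from the plateau. We might declare a perfectly good antibody partly inactive.

So the plan needs a pilot. Put equal loads into 1 µM antigen, unrelated protein and buffer, and try the antigen on an unrelated antibody. Watch the raw traces for two hours. Does the matching pair alone sink faster than the reference? Then move the measurement to covalently coupled antibody. And before you trust any hour-long capture plateau, check that covalent coupling gives the same curve shape.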